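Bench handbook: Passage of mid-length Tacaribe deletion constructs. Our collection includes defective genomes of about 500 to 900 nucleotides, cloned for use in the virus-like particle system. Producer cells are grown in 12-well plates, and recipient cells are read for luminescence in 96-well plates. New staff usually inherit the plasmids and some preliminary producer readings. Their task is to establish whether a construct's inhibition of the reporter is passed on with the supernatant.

Most people would begin by loading recipients with nucleoprotein (NP) and polymerase (L) plasmids for a stronger signal. This can largely erase visible inhibition despite reduced minigenome packaging, probably because the genomes no longer compete for machinery. Step 3 therefore matters most.

1. Titrate minigenome, NP, and L in producers. Aim for a strong signal that clearly drops when both helpers are halved, which shows that they are limiting.
2. Choose a minigenome near natural segment length, about 2.6 kb. Mid-length constructs may fail to inhibit a short one.
3. **Leave the primary recipients untransfected.** Obtain sensitivity from nanoluciferase, in a minigenome that also encodes glycoprotein and matrix protein.
4. At 72 hours, distribute each supernatant over those recipients and a second set given NP and L. Read 72 hours later. Sharing the supernatant ensures that both sets receive the same input.
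5. Calculate R = signal with construct / signal without construct for each set. An R below one in untransfected cells shows carryover. If R is also near one with helpers, they are masking it.
6. Verify that untransfected controls stand clear of the background from producers without L and weaken on supernatant dilution. A readout that ignores input cannot support a negative result.
7. Should helpers be essential, scale them by growth area, titrate them, and redo the dilution test. A 96-well plate has roughly a twelfth of the area per well of a 12-well plate, so merely halving the DNA gives about six times the dose per area.
8. Assay released particles for both RNAs. Dimmer recipients may reflect less delivery, ongoing competition, or both, and distinguishing these needs an extra comparison with matched minigenome input.

Evidence for masking is thin, the mechanism is unproven, and low helper doses are untested. Run both recipient sets whenever you change the dose, timing, or virus system.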